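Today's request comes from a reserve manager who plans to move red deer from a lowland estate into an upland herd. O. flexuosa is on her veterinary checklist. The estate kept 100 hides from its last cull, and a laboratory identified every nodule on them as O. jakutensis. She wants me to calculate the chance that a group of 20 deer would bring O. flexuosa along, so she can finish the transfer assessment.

I am tempted to take 3/100 as the upper prevalence limit and carry it forward. But the approximate 95% limit after no positives is really 3/(n × s), with s the probability of detecting an infected deer. Using 3% assumes perfect detection.

Skinning makes that assumption untenable. Hides carry away O. jakutensis nodules, while those of O. flexuosa mostly stay in the fascia over the back muscles. The material I need probably left with the venison. With s unknown and perhaps near zero, I have no limit to carry forward. I will tell her that O. jakutensis is confirmed and that O. flexuosa could still be common.

Here is what I need from the next cull.

1. I need deer representative of the source herd, picked without regard to lumps, with hides and carcasses paired before trimming.
2. I will inspect each inner hide, concentrating on the lower back and thighs. Above all, I will inspect the carcass fascia between shoulder blades and sacrum, plus the thighs.
3. Every nodule gets a recorded surface and body region. A missing carcass counts as unexamined.
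4. Worms from both surfaces get morphological identification and nd5 or cox1 sequencing. I only need carpal and sternal skin digests if her checklist includes species that form no nodules.
5. I will cross-tabulate species and surface. The separation rests on sparse evidence, so I should see how it holds on this estate.
6. I will estimate O. flexuosa prevalence, p, from fully examined deer, allowing for missed infections.

Assuming independent infections and comparable animals, the chance of moving at least one carrier is then 1 − (1 − p)^20. If the carcasses are all negative, I will show upper limits under several stated assumptions about s. Until then, her assessment should list this risk as undetermined.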